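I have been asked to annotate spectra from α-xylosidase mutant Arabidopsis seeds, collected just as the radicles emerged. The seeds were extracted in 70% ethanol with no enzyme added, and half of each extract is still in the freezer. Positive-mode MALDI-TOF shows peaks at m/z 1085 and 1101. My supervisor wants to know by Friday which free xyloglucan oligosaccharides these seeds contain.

The 1085 peak fits sodiated Hex₄Pent₃. My instinct is to call 1101 its potassium adduct, but free xyloglucan sugars can be substantially oxidized in these germinating mutants. Our MALDI cannot separate a metal swap (+15.974 Da) from added oxygen (+15.995 Da).

I will run the frozen extract by high-resolution negative-mode LC-MS/MS, where deprotonated ions carry no metal. Oxidation would leave a partner for 1061.341 at 1077.336. If that partner loses 136 Da instead of the usual cross-ring 120 Da, the oxygen is on the reducing-end residue. Until then, I will label 1101 "oxidized sodium adduct, unmodified potassium adduct, or both."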